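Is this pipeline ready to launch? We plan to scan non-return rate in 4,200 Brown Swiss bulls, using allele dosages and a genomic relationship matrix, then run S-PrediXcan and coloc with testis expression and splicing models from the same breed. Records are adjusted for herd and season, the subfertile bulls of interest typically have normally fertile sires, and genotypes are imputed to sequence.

Best answer: Prediction models often transfer poorly between populations, but yours match the breed.

I'd look instead at the assumption that each allele copy contributes equally. When an effect needs two copies, unaffected carriers flatten the fitted slope, and every later analysis inherits the weakened signal. Subfertile sons of normal sires hint at such inheritance. A fully recessive allele at frequency 0.2 would keep only about a third of its chi-square, so you could miss its gene altogether.

Add two scans, coded 1/0/0 and 0/0/1 for reference homozygote, heterozygote and alternate homozygote. Keep the smaller P value per variant, reversing the effect's sign for 1/0/0. Where recessive peaks beat additive ones, give the unthresholded recessive statistics to both S-PrediXcan and coloc. Your dosage models can stay, because an allele can alter splicing copy by copy while harming only homozygotes. The gene P values will be approximate, so check for inflation away from peaks and require PP.H4 above 0.8.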